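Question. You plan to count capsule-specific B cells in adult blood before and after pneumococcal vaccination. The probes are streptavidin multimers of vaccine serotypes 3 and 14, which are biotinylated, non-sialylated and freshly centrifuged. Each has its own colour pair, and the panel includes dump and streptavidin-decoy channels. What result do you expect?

Model answer. B cells recognising streptavidin are the obvious worry, but the decoy excludes them.

Identity still rests on probe binding, which overcounts whenever another population binds the same material by another route. Group B Streptococcus capsules do this, apparently by engaging Siglec receptors, and so call for a 10 µg/mL anti-Siglec-9 block. That route requires sialic acid. These pneumococcal polysaccharides have none, and such probes work without Siglec blocking.

Stain as usual, at about 5 µg/mL for 30 minutes on ice, and count B cells carrying exactly their assigned pair. Expect a rare population for each serotype, generally larger after vaccination, and read the increase as a capsule-specific response.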